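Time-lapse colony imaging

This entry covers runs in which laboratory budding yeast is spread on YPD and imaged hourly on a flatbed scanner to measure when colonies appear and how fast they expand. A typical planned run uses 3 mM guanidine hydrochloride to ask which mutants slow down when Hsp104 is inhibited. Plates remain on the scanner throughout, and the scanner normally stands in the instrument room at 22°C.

1. **Put the scanner in a 30°C incubator or warm room for the whole run.** At about 22°C, 3 mM guanidine inhibits even wild-type colony growth on rich agar and can keep colonies from appearing at all. At 30°C growth is close to normal. Late or slow colonies in the instrument room are therefore unsafe evidence of a mutant defect.
2. **Pour 0 and 3 mM plates from one batch of YPD, using drug dissolved in water.** This leaves guanidine as the only difference between paired plates.
3. **Spread matched dilutions of wild type and each mutant on both media, and scan them together.** Wild type reveals the drug's background effect, and untreated plates reveal mutants that are slow anyway.
4. **Express appearance time and expansion rate relative to each strain's untreated plate.** Expect little change in wild type, which makes a specific sensitivity easy to see.
5. **Follow up genetically, because images alone do not identify the drug's target.** Retest mutants that slow markedly more than wild type at 30°C with an HSP104 deletion or dominant-negative allele.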